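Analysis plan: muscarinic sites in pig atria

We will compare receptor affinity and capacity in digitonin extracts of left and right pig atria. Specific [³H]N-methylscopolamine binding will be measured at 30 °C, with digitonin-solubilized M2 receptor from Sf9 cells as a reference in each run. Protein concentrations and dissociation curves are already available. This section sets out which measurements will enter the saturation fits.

Convention would have us incubate for five dissociation half-lives and attribute later losses to denaturation, but this can accept readings that are still above equilibrium. Binding to the Sf9 reference peaks at roughly 20 minutes and stabilizes only by about 9 hours, apparently as sites move toward lower affinity. Single-exponential dissociation does not expose this change. The reference will therefore incubate for 15 hours.

Atrial timing will be established separately.

1. We will sample concentrations below, near, and above Kd frequently for one hour, then at 3, 6, 9, 15, and 21 hours.
2. Traces that overshoot will be fitted to B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), with the plateau P and excess amplitude A free.
3. A stable, nonzero plateau will favor redistribution, and continuing loss will suggest inactivation. Atrial extracts can lose about a fifth of their binding over 30 hours at this temperature.
4. Saturation fits will use a time on the plateau at every concentration, and must agree with the time courses at that time.

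If no plateau appears, we will report the parameters as apparent values.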